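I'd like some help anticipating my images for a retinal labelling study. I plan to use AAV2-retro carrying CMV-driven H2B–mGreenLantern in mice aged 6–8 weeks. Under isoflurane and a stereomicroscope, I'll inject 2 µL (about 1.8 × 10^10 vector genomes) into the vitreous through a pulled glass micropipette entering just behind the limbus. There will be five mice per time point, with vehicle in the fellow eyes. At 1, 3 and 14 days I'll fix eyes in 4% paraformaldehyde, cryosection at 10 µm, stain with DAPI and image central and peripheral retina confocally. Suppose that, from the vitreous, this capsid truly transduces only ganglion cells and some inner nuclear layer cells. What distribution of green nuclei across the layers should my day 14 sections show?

The H2B fusion binds chromatin, so fluorescence should mark the nuclei of transduced cells, with little in axons or dendrites. Fourteen days is enough for substantial CMV-driven expression. The question is whether any handling step could add or remove green nuclei in a particular layer.

The injection could do so. Two microlitres is large for a mouse vitreous of roughly 5 µL, so some reflux is likely, and a pipette that nicks the retina could deliver vector subretinally. Reflux mainly lowers the dose. Subretinal delivery could label photoreceptors and pigment epithelium, but with entry just behind the limbus, this should be at most an occasional patch near the track.

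Paraformaldehyde dims fluorescent proteins somewhat and raises autofluorescence, particularly in outer segments and pigment epithelium. However, mGreenLantern is bright, survives ordinary fixation and is concentrated here in nuclei. The background is non-nuclear and will also appear in vehicle eyes, so it should not mimic labelling.

DAPI can photoconvert to a green-emitting form, which could make the densely packed photoreceptor nuclei appear positive. That generally takes prolonged ultraviolet exposure, and routine confocal imaging should produce far less signal than the reporter. Acquiring green first, in a separate scan, makes it negligible.

Day 14 sections should therefore show green, DAPI-positive nuclei most prominently in the ganglion cell layer, with scattered ones in the inner nuclear layer and essentially none in the outer nuclear layer or pigment epithelium. The plexiform and nerve fibre layers should be largely dark. Some ganglion cell layer nuclei will remain unlabelled, since roughly half the neurons there are displaced amacrine cells and transduction will be incomplete. Density may vary between centre and periphery, but the inner retinal pattern should hold in both, and vehicle eyes should show no green nuclei.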